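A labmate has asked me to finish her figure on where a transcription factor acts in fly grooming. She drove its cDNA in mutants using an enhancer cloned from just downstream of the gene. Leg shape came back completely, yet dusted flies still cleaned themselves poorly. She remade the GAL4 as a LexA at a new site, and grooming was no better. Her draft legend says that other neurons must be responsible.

I can't keep that legend yet. The cloned enhancer went into both experiments, and it might spoil grooming even in healthy flies. Normal legs wouldn't reveal that. Precedent is slim, but checking is easy: I'll dust nonmutant flies carrying only a driver, at the rescue dosage, beside siblings without it. If both lines groom badly, her rescues cannot locate the gene's action. I'll then drive the same cDNA in those neurons from another locus's enhancer, confirmed harmless alone, with her fragment crossed out of the stock. The legend waits for that result.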